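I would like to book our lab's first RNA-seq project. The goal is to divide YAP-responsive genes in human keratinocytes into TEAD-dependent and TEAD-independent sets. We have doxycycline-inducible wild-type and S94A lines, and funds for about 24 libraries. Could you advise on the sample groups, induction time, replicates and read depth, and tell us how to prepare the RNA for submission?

Base the split on TEAD knockdown in your wild-type line, because S94A alone could mislabel genes as TEAD-dependent. The mutation can also weaken association with serum response factor (SRF) in mammary cells, though whether this matters in keratinocytes is uncertain.

I would book six groups with four replicates each: wild-type YAP, S94A and empty-vector cells, each with control or TEAD shRNA, all given doxycycline. Parental cells can replace empty vector. Target the expressed TEAD paralogs together, keeping knockdown brief since it can trigger differentiation. Prepare replicates on separate days, with all groups represented each time.

Induce for about 12 hours to limit secondary effects. First run a 6, 12 and 24 hour pilot, choosing doses that give equal YAP protein and the earliest time when wild type clearly induces CCN1 and ANKRD1. Confirm that knockdown suppresses both (CCN2 also responds to SRF). Keep calcium constant and harvest at 60 to 70% confluence, since both affect YAP and differentiation.

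Request stranded poly(A) libraries in one batch, with 25 to 30 million read pairs each. Lyse directly in the dish and use a column kit with DNase. Submit about 500 ng to 1 µg at 25 ng/µL or more in RNase-free water on dry ice, with RIN at least 8 and A260/280 near 2.0. Confirm the facility's requirements, and keep an aliquot for qPCR.

Test the line-by-knockdown interaction in DESeq2, checking for baseline shifts. TEAD-dependent genes show a significantly smaller wild-type effect over vector after knockdown, while independent candidates keep or increase it. Those also lost with S94A may use another partner, or residual TEAD. Leave ambiguous genes unclassified, since missing significance after knockdown doesn't establish dependence. Confirm key members with a second shRNA or a pan-TEAD inhibitor.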